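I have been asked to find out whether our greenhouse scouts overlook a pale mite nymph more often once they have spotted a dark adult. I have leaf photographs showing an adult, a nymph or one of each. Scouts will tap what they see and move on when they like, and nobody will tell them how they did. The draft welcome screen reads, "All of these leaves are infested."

What would I do after reading that? With no mite found, I would know I was wrong and keep looking. With one found, I would move on. Lone nymphs would get extra effort that nymphs beside adults would not. Since lone mites supply my baseline, I would report a bigger deficit without anyone doing worse on pairs.

So the screen must say, "A leaf may carry zero, one or two mites." Next has to work without a tap, and a few clean leaves will keep me honest.

I will make two copies of every two-mite photograph, replace a different mite with a blemish in each, and separate the versions across blocks. For each scout, I will multiply the lone-adult and lone-nymph hit rates, then subtract the proportion of pairs fully found. My report will give all three rates and the wording.

I know of no evidence on scouts specifically, so I need a pilot. If missing a lone nymph takes much longer than a successful search, something probably still tells them a mite must be there.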